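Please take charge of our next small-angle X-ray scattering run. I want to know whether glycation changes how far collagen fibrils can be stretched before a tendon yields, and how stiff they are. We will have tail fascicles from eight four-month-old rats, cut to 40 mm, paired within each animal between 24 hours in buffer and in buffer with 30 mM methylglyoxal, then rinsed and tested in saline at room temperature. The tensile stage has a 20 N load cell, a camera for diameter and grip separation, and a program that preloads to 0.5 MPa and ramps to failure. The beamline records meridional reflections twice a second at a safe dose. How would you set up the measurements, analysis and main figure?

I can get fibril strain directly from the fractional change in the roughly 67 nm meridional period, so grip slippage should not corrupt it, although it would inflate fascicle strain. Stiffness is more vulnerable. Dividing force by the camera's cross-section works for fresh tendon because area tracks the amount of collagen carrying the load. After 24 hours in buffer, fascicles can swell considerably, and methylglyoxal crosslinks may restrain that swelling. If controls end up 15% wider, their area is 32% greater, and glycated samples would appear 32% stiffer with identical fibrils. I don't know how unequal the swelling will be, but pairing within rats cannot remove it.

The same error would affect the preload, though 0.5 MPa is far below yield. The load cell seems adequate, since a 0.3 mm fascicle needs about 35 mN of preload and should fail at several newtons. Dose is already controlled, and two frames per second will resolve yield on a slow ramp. Glycation modifies the molecules whose packing sets the period, so it may also move my zero. What would that alone do to the result? Suppose one fibril started at 67 nm and another at 66 nm, and both reached 69.5 nm at yield. Their strains would be 3.7% and 5.3%, although they ended at the same spacing. Subtracting the starting value without dividing would keep that offset. I can't predict whether such a shift occurs, but the preload frames will show it at no extra cost.

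I will use diameters photographed before incubation for preload and stress, ramp at 0.1% per second, and define yield by one fixed offset. Across the eight rats, I will report paired differences in starting period and absolute period at yield, each with a confidence interval. My main figure will plot stress against absolute period with yield marked, and its slope will give apparent stiffness. Percentage strain will go alongside, but only a larger yield period will show that glycated fibrils reach further.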